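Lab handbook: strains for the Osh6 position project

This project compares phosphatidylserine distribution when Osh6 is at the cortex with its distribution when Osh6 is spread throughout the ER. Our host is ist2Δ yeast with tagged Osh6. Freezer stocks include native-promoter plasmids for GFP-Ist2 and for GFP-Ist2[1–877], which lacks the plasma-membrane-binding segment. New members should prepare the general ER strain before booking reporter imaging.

1. Reserve Ist2[1–877] for comparison. It can mislocalize and apparently aggregate, probably because its disordered tail needs two anchors, so its phenotypes may reflect lost protein function.
2. Do not add a plasma membrane anchor for this purpose. That rescues the protein but restores tethering.
3. Attach residues 704–761 through a spacer to a reliable ER protein, which avoids the long free tail. Make several versions, because this approach is untested.
4. Image all constructs against full-length Ist2 and an ER marker, since outcomes vary between labs. Proceed only with a clean nuclear ring that recruits Osh6.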